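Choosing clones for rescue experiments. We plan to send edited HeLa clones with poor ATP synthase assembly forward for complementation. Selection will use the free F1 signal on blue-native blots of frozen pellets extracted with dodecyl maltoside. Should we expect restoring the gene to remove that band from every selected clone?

No, it may persist despite successful rescue. Some such extracts show free F1 on blue-native gels, probably detached by Coomassie.

1. Before selecting clones, run equal portions of each extract by blue-native and high-resolution clear-native PAGE, to test the method's contribution.
2. Blot for ATP5A, which reveals both forms, and compare F1-to-holoenzyme ratios. Similar ratios point to the sample or its preparation.
3. If clear-native lowers the ratio, your shortlist may reflect an artefact, so try the complete clear-native procedure first for ranking clones.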